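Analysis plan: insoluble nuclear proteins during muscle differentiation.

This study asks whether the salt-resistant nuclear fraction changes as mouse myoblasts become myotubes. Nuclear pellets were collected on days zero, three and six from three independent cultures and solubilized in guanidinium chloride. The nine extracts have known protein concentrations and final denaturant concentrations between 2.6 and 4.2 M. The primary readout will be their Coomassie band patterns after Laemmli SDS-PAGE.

Each gel will be paused for well flushing and replacement of the gel-compartment buffer once, at 80 V, precipitate has formed and the dye front has entered the stacking gel. Power will be off during flushing, after which electrophoresis will proceed normally. Guanidinium precipitates dodecyl sulfate, and a continuous run would leave both the obstruction and excess salt in place. The precipitate does not imply that the protein is lost, so no advance cleanup is scheduled.

Before loading, all extracts will be standardized to 3 M so that lanes migrate comparably. An extract of volume V and molarity C will receive V(3 − C)/5 of 8 M stock if below target, or V(C/3 − 1) of water if above. Dilution-corrected, equal protein loads will be combined 4:1 with 5× Laemmli buffer, boiled, and applied without delay.

Only lanes of uniform width with distinct bands will be scored. Distortion will prompt a salt check and smaller loading volumes, then ethanol precipitation if necessary. Because validation is sparse, a reference mixture will be run with and without guanidinium in distant lanes, and absolute amounts will not be reported.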